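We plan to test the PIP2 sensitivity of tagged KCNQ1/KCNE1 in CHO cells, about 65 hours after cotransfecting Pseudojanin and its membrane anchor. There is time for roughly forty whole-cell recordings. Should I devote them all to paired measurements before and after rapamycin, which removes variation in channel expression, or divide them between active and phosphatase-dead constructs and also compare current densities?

Pairing is only as good as the first measurement of the pair, and yours comes after days of exposure to a supposedly dormant enzyme. Because each catalyst molecule acts repeatedly, a small fraction of full activity can go a long way. Yeast researchers meet this when a potent enzyme inhibits growth even with its gene repressed, probably through slight leakage of the promoter. Their control plate turns out to be a treatment.

Your pre-rapamycin sweeps could be in the same position. Pseudojanin probably gets at membrane lipids without being recruited, and normalisation would reset every depleted cell to 100%. You could end up calling an extremely sensitive channel insensitive.

Divide the recordings. Active Pseudojanin with its anchor can take away almost all KCNQ1/KCNE1 current before any drug is added. Some labs use the system with KCNQ channels without difficulty, so find out which applies to you. Patch about twenty cells per construct, with anchor in both groups, choosing by fluorescence and keeping small currents. Compare pA/pF at a fixed time after break-in, before rapamycin. You can then add it to those same cells and keep your pairing. If starting densities agree, compare the ratios between groups. If the active group starts low, report that inhibition and state that the ratios cover only the current that was left.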